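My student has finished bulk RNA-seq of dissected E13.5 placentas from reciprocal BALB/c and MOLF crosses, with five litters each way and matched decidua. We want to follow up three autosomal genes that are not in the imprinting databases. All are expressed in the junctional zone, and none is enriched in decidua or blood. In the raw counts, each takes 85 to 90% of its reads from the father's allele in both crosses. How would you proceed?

Test the parent-of-origin effect across your litters in the usual way. For each gene, subtract the MOLF allele share when MOLF is the father from its share when MOLF is the mother. Your figures give roughly −0.7 to −0.8, and you need a significant, replicated magnitude of at least 0.4.

Dissected placentas can mislead when a gene favors the mother. Maternal cells at the invasion boundary remain on the sample, and correction with whole decidua can miss their particular transcripts. Your three genes favor the father before any correction. The dam's cells contain none of his alleles, so carrying them over could only have weakened this signal. You therefore need no embryo transfers or trophoblast cultures to exclude them.

Apply your routine decidual correction, check that reads map uniquely, and make sure separate SNPs in each transcript agree. Pyrosequencing cDNA from additional placentas would be a reasonable independent confirmation. If the effect holds, report the three as paternally expressed imprinted genes in placenta and continue with your follow-up.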